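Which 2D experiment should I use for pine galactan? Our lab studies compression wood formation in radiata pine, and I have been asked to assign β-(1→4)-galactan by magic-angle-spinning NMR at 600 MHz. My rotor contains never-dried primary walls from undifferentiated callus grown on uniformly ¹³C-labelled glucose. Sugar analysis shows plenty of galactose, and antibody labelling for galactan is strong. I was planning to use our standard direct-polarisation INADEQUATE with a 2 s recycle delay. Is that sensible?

Direct-polarisation INADEQUATE with fast recycling is the standard choice, and its weakness is that it depends on the galactan being mobile. That matters in compression wood, where relatively immobile, disordered galactan gives broad lines overlapping cellulose even before any drying. There you would use cross-polarisation spin diffusion with 30 ms mixing and subtract opposite-wood slices at the galactose C4 shifts.

Your rotor, however, holds hydrated primary walls from callus. It contains no compression wood, and galactan in primary walls is normally mobile, so go ahead with your plan.

Keep the 2 s delay, which favours mobile chains over slowly relaxing cellulose. Start at galactose C1 near 105 ppm and follow the bonded pairs, each of which shares a double-quantum frequency equal to the sum of its two shifts. The backbone walk should pass through C4 near 78.5 ppm and end at C6 near 62 ppm. Terminal residues, if abundant enough, will show C4 near 69.5 ppm. You need no reference wood or subtraction.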